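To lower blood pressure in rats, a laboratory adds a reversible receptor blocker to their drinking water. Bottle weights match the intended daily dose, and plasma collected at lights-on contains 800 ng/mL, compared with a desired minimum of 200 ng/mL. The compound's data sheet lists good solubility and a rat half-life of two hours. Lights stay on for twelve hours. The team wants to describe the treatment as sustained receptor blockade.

1. What should the team calculate before making that claim?

It should estimate the decline during daylight, when rats drink little. With no intake, concentration equals the starting value × 0.5^(hours ÷ half-life). Here it reaches the minimum in four hours and about 13 ng/mL in twelve. Occasional drinks soften this fall, but neither bottle weights nor morning samples reveal it.

2. Which measurement would settle whether exposure is sustained?

The team needs plasma from the end of the light phase as well as the end of darkness, in both sexes, early and late in dosing. Tissue effects can outlast circulating drug, so it should also check late-day blood pressure.

3. If levels dip, is a more concentrated bottle the answer?

Usually it is not, since doubling the dose buys only one half-life while doubling the peak. Meloxicam in mice illustrates the danger. With its 2.3-hour half-life, 20 mg/kg/day in water leaves daytime gaps, yet five days can injure the gut and cause serious illness, especially in females. Choose a longer-lasting drug or a steadier route.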